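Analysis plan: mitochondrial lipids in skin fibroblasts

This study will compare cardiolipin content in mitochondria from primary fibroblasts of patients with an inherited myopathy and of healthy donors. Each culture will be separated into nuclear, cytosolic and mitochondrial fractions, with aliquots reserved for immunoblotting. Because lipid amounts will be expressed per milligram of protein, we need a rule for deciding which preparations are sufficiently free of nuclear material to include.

A customary rule excludes fractions containing a transcription factor such as c-Jun or Jun-D. Both also localize to mitochondria in some human cells, so that rule could discard clean samples.

We will instead judge nuclear carryover by histone H3, at equal protein loading and with a strong nuclear band required as the control. Inclusion will require enriched VDAC1, faint tubulin and absent or barely visible H3 on prolonged exposure. Jun bands will not affect eligibility, and no Jun threshold will be set, because the normal mitochondrial share is unknown.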